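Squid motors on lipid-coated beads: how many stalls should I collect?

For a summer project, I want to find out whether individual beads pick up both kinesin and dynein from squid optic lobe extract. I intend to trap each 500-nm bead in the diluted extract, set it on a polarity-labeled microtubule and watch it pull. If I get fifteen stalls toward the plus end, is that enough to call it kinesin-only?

All fifteen stalls would come from one placement, so they amount to one trial. With rat brain or Dictyostelium motors, lipid-coated beads usually pull one way during a placement, and many pull the opposite way once released and put back. That is untested for squid extract, so regard your bead's motor content as unresolved.

Wash the beads and work in motor-free buffer, since extract might add or exchange motors between trials. Record a direction, raise the bead off the microtubule and glass, and briefly turn off the trap. Recapture that bead and return it to the same microtubule after a few seconds. A reversal shows both activities. If it doesn't reverse, try more placements.

To learn whether this helps with squid motors, compare a few dozen retested beads with beads left down for the same total time. If squid behaves like rat brain, the retested group will reverse more often. Should retesting add no reversals, try a non-locking inhibitor of the observed motor before calling its opponent absent. Kinesin tail peptide is unsuitable because it locks beads to the microtubule.

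For your project, replace the fifteen-stall rule with several placements per washed bead.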